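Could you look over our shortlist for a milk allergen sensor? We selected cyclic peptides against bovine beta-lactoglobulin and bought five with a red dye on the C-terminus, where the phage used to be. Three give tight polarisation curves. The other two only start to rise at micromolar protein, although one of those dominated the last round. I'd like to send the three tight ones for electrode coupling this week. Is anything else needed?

Shortlisting now could throw away your best recognition element. Those curves rank dye conjugates, and a badly placed dye can weaken binding by a hundredfold or more. Having carried the phage does not clear that terminus: a dye has different chemistry, and multivalent display may have masked a cost of attachment.

Get all five without dye, plus N-terminally labelled copies of the two apparent losers, keeping the spacer short and the ring unchanged. Repeat the titrations with about 1 nM of the new conjugates. If moving the dye changes Kd by much more than your replicates vary, suspect the label.

Then run the five bare peptides over beta-lactoglobulin by surface plasmon resonance and build the shortlist from those affinities. If the two are still weak, let them go, since avidity can enrich poor binders.

The evidence for this problem is limited and does not make either end the better choice in general, so let your measurements decide. Check affinity again once the electrode linker is on.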